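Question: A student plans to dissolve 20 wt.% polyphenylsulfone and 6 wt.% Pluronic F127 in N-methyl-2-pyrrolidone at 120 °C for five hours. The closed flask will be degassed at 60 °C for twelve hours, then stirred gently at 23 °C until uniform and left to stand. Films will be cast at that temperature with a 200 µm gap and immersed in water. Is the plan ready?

Model answer: Bubbles would cause pinholes, but degassing and standing provide for their removal.

Heat is being used to prepare a mixture of two polymers, and such mixtures sometimes separate when warmed. This pair does: with 10–15 wt.% additive, it remains two-phase even at 20 °C, and must be chilled to about −16 °C and brought back to room temperature to give a temporarily clear liquid.

That difficulty requires enough additive to reach the miscibility limit, which is about 10 wt.% at this polymer concentration and 25 °C. The student's 6 wt.% is well below it, so a single phase is the stable state at the casting temperature. The plan is ready. Dissolve, degas, cool and cast as written, with no chilling.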